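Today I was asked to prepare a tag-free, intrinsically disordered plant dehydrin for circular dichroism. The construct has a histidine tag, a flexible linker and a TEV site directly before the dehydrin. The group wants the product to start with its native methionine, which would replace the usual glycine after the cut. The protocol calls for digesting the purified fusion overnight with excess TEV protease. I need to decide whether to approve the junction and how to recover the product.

The usual first move is to consult an in vitro specificity table, see that methionine is tolerated after the cut, and approve the design. Is there any reason to distrust that here?

I would distrust it for a site pressed against a folded domain inside mammalian cells. There, much of the substrate can survive overnight, and the extra slowing from methionine can almost stop cleavage. I would then retain glycine and add a charged spacer.

But this is a purified digest with excess enzyme, and the dehydrin has no fold to obstruct the junction. These are the conditions in which the table is a good guide. A spacer would only leave unwanted residues on a protein that is supposed to be native.

I will approve the methionine junction and run the overnight digest as written. As with any new fusion, I will compare digested and undigested samples on a gel. Then I will pass the mixture over nickel resin to remove the tag, and polish the dehydrin by ion exchange before recording spectra.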